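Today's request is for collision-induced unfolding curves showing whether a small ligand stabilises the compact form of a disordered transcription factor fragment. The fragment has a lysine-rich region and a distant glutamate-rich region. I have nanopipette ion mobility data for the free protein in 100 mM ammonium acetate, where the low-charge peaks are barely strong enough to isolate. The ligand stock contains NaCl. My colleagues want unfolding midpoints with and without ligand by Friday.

Those midpoints depend on having compact precursors to unfold. If the two regions attract, our buffer already screens them, and the ligand's NaCl will open the chain further. I would lose low-charge compact ions and might blame the ligand. Sodium adducts will not reverse that expansion.

I will desalt the ligand and put both samples in about 20 mM ammonium acetate, provided the complex survives. Their ionic strengths must match, so I will calculate I = ½Σcᵢzᵢ² from every ion's concentration and charge, including the buffer.

With emitter size and gentle source settings fixed, I will measure the cross section distribution of each charge state, normalise it to unit area, weight it by its intensity share, and sum. That shows whether the compact population has grown. Then I can select the same intense, low charge state for free and bound protein, confirm compact mobility, and ramp the collision voltage.

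The evidence for this buffer choice covers one protein and no unfolding curves, so I will replicate both the enrichment and the midpoints.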